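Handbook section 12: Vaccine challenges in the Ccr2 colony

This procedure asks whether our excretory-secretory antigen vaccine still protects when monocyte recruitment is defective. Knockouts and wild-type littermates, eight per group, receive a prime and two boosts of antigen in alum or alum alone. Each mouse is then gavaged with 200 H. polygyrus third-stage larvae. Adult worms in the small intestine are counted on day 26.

The standard four-group interaction analysis assumes that every group reaches day 26. However, alum-only knockouts can die with gut haemorrhage as larvae emerge on days 7–9, although immunised knockouts survive and expel their worms.

1. Challenge a few unvaccinated knockouts first, because the risk is poorly measured and may differ between colonies.
2. Set humane endpoints and monitor weight, pallor, posture and faecal blood throughout days 6–10, which span emergence. Inspect casualties for bleeding.
3. If pilot animals are lost, harvest that group and matched comparators on days 5–6. This preserves establishment and recruitment data, though it cannot show expulsion.
4. Base the conclusion on the burden difference between the two immunised groups, with its confidence interval, because this needs no knockout controls. Alum-only wild types confirm infectivity.
5. Give protection as 1 − (vaccinated mean / control mean), naming the control genotype so that readers can see any substitution. Reserve interaction tests for four largely intact groups.
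6. Tabulate survival with burdens. Enter lost groups as unavailable, because zero would imply clearance.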